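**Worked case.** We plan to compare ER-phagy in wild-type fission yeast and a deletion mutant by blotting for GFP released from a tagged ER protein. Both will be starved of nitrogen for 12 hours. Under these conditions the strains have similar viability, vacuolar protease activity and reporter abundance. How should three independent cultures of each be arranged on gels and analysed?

The assay is indirect, because cells must process the reporter before its delivery registers. Whenever processing differs between the groups compared, it can masquerade as a difference in the process of interest. This is why such blots may wrongly rank DTT below starvation: DTT can inhibit the vacuolar proteases, leaving delivered reporter intact.

That error requires unequal proteolysis, however. These strains receive one treatment and have similar protease activity under it, so a smaller cleaved fraction can be read as less ER reaching the vacuole.

The ordinary blot is therefore suitable. Sample each culture before and after starvation, and keep both strains from each replicate on the same gel. From unsaturated exposures, calculate free GFP / (free GFP + full-length protein) for every lane. Compare the starvation-induced increase between strains, treating each independent culture as one observation.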